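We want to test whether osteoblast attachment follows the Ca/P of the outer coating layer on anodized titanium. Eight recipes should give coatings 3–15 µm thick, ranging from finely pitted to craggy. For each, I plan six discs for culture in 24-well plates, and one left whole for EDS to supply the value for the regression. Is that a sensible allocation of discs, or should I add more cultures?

The allocation depends on your predictor, which will be read from surfaces of very different form. If form influences a measurement and also influences the outcome, the two can correlate without the relationship you have in mind. Extra replicates only make that misleading slope more precise.

Cells respond to texture, and EDS may as well, since crags could absorb a disproportionate share of phosphorus X-rays. That mechanism is untested here, but intact anodized coatings can give inflated ratios. Recipes could move unequal distances along your axis, hiding a true trend or crediting chemistry with an effect of topography.

Expect face-on Ca/P to lie anywhere up to about 0.5 above the cross-sectional value, which can reorder your recipes. I would put the extra discs into characterization, allowing three per recipe. Collect thin-film diffraction patterns and surface spectra, then section, embed in conductive resin and polish. Scan a line across each coating at 12 kV, and calculate Ca/P over the outermost 2 µm, or less if that would include the titania-rich inner layer. Such values fit diffraction better, although they have had little validation. Use their means in the regression, and show the face-on values alongside, because polishing may wash out soluble calcium that the cells would encounter.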